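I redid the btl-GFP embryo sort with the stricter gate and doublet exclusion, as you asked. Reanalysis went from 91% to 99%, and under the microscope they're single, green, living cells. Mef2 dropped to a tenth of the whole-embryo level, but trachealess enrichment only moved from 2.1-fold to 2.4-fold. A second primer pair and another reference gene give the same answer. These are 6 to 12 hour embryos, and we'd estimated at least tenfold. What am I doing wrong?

Your sorting looks fine. My best bet is that many of those green cells aren't tracheal. The btl enhancer also labels CNS midline and can label amnioserosa, lateral ectoderm and endoderm, so even excluding midline may leave a mixture. Constructs may differ, so image your whole embryos at high gain.

Run sim, wrapper and markers of other green tissues on your existing cDNA. Enrichment matching trh would implicate the label, and staining sorted cells for Trh will estimate the tracheal fraction. If it's low, validate another enhancer or a red second label that overlaps only in trachea. For a candidate list, you can keep this prep, call it btl-positive and confirm hits by staining.

GFP also lags transcription, so if your strict gate misses young tracheal cells, try older, more tightly staged embryos.

If most sorted cells are Trh-positive, revisit the tenfold estimate, since trh is also expressed outside the trachea. Compare against dissociated, unsorted cells and check a second tracheal marker. If that enriches well, go ahead with the prep.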